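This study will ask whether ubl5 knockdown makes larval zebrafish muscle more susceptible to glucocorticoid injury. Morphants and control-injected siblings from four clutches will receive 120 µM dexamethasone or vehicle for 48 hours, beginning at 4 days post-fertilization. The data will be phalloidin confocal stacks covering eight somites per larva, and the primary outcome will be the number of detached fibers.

Countable lesions arise when fibers recoil from somite boundaries. Two days of dexamethasone induces atrophy genes but leaves fibers apparently intact, so direct fixation may yield no events. A terminal heat challenge is a workable way to obtain them, producing mild detachment in treated wild types and more in ubl5 morphants.

Half of every group will therefore be held awake at 39 °C for one hour, and half at 28.5 °C, before prompt fixation and blinded scoring. Swimming will be checked for comparability. The primary contrast will be the drug-minus-vehicle difference in heated morphants against that in heated controls, accounting for clutch. Unheated groups will show damage at rest.

The reason heat reveals detachment is not established. One untested explanation is that sedentary larvae put little strain on weakened fibers until warmth makes them swim. Alternatively, heat may directly injure muscle already under protein stress. This uncertainty limits interpretation but does not alter the procedure. Under either explanation, we will report the contrast as susceptibility to detachment under heat challenge.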